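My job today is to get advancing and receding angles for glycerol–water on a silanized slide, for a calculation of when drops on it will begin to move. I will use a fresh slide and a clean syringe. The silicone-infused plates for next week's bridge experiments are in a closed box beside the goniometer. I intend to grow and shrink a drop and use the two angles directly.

Do those infused plates matter? They would if my drop bridged one of them and the slide, because oil would cross, widen the angle range on the glass and remove its plateaus. But they are boxed, and my drop touches only fresh glass and a clean needle. No oil has reached it, so dry angles apply. I will add liquid slowly and read the angle as the edge advances, then withdraw it and read the angle as the edge recedes. I will average several spots and use those values.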